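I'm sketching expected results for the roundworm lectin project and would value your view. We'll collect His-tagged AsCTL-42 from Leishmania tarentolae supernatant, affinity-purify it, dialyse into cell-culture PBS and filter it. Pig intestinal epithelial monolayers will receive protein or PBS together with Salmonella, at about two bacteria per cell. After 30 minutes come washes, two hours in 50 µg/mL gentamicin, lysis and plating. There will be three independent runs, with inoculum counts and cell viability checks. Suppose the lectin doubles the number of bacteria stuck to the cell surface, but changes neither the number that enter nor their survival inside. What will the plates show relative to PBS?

The colonies in this assay come from bacteria sheltered from gentamicin. The drug enters epithelial cells poorly over two hours, so internalised Salmonella survive, while those on the surface are killed however firmly they are attached.

Incomplete killing could let the extra adhesion show through. However, 50 µg/mL for two hours is ample for a susceptible strain at this low inoculum. As a rough illustration, if surface bacteria outnumber internal ones tenfold and 0.1% survive, they add 1% to the control count and 2% to the lectin count. To raise the ratio even to 1.2, surface survivors would need to equal a quarter of the internal population in the controls. That would require resistance or substantial shelter in clumps, and nothing described suggests either.

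Endotoxin in the protein preparation could in principle stimulate the cells, but Leishmania does not make lipopolysaccharide, so any would be incidental contamination. Both groups also receive Salmonella with its own lipopolysaccharide, and entry and intracellular survival are unchanged by assumption, leaving no route for endotoxin to alter the count.

The plates should therefore show about the same number of colonies with lectin as with PBS, a ratio near 1. That correctly reports unchanged invasion and survival, while saying nothing about adhesion. To detect the doubling, parallel wells should be washed, lysed and plated at 30 minutes without gentamicin. Subtracting the protected count from this total estimates the surface-bound bacteria, which should be about twofold higher with lectin.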